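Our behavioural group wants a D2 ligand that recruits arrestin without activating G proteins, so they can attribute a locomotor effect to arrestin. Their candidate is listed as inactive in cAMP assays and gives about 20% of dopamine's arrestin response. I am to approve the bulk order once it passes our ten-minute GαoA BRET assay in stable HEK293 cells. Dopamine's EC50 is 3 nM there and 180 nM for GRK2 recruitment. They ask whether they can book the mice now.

They should wait, because I expect this candidate to reach 95–100% of dopamine's GαoA maximum. The cAMP listing tempts me to predict a flat or modest curve. However, dopamine is sixty times more potent at GαoA than at GRK2, which points to a large receptor reserve. Activation too weak to register in cAMP can fill this sensor's range. That would undermine the premise that any locomotor effect must come from arrestin.

Here is what I need before approving anything.

1. I will titrate the candidate to about 10 µM beside dopamine, leaving the fitted top free. Its EC50 should shift less between assays than dopamine's, so I cannot assume a sixtyfold potency gain.
2. I will include aripiprazole. If that weak agonist also reaches the top, these plateaus cannot rank efficacy. Findings vary among laboratories, so this control and dopamine's potency need checking in whichever cells are used.
3. I will rank efficacy with Gαi1 activation or arrestin recruitment, holding GRK2 levels steady. Everything gets a ten-minute read so that binding kinetics do not masquerade as bias.
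4. I will fit each pathway globally with Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]. The system maximum Em and slope n are shared across ligands, while A is concentration, τ is efficacy and KA is the functional dissociation constant.
5. I will calculate the candidate's log(τ/KA) minus dopamine's for every pathway. Arrestin bias requires a significantly larger value for arrestin than for GαoA, and I will see whether that holds against Gαi1. A pathway without a detectable response gives no bias estimate.

Neurons may show partial responses where our cells show full ones, as may cells with fewer receptors or earlier reads. Even so, the cAMP listing cannot establish that G proteins stay silent in a mouse. I am putting the order on hold.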